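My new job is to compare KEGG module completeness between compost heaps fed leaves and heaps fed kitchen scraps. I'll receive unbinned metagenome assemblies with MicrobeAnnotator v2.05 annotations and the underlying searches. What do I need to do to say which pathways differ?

I need to find calls from KOfam profiles without score thresholds, because this version admits them however weak. That inflates modules in bacterial genomes. For unbinned metagenomes the effect isn't established, so I'll calculate completeness with and without them.

For profiles with thresholds, I'll try rescuing unannotated proteins whose qualifying hits (e-value at most 1e-5, at least half the threshold) all name one ortholog, checking alignments for these less secure calls.

I'll compare heaps without the thresholdless calls and leave modules that depended on them unresolved.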